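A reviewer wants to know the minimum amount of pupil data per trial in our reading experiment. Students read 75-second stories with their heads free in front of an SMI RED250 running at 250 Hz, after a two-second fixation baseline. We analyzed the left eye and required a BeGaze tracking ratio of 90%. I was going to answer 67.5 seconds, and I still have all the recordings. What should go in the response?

Hold back the 67.5 seconds, because your cutoff ensures no minimum. BeGaze's ratio treats blink-labeled periods as tracked, and a labeled blink can apparently run indefinitely. A story with an excellent score could be missing 25 seconds of left-eye signal.

Re-export unprocessed timestamps, diameters and events for each eye. For every story, tally left-eye samples with positive diameters outside blinks. That tally over 250 is measured seconds, and the result over 75 is coverage. Drop stories whose longest blink exceeds 5,000 ms, and look for low coverage among the rest. In baselines, demand 200 valid samples or more and no blink longer than 500 ms. Then discard 100 ms on each side of blinks, clean as before, and tally usable seconds.

Send the reviewer the median and minimum of both durations and the exclusions per rule, rerunning your analysis if trials drop out.

These limits are adjustable starting points from limited evidence, and your recordings may prove clean. A scatterplot of coverage against ratio will show which trials need both eyes' traces inspected.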